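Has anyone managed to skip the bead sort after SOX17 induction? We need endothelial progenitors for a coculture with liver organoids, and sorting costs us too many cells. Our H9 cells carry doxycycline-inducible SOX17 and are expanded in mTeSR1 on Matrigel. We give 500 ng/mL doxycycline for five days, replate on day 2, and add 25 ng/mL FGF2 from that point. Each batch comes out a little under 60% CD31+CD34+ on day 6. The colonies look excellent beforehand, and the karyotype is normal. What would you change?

**Best answer:** I would move the stem cells into E8 for several passages before inducing them. The medium they grow in beforehand affects how completely they convert. Cultures from mTeSR1 can level off about where yours do, whereas E8-adapted cultures can reach roughly nine cells in ten. Your induction doses are already adequate, and FGF2 gives little further benefit above 25 ng/mL.

1. Thaw with Y-27632 overnight. The cells can recover in mTeSR1 if they were frozen from it.
2. Switch one culture to E8 and passage it about three times before banking or inducing. That number is a starting point, as nobody has established a minimum. Keep a sister culture in mTeSR1.
3. On day 0, change both to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Maintain doxycycline for at least four to five days.
4. On day 2, dissociate and replate at lower density, which strongly helps conversion.
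5. Supply 25–50 ng/mL FGF2 from day 2 until harvest. VEGF and EGF cannot replace it.
6. On matched days from 5 to 8, measure CD31/CD34 co-staining and VE-cadherin, with controls lacking doxycycline or FGF2, and pick your harvest day. Always include CD31, because partly converted cells can show the other two markers without it.
7. For longer culture, use EGM-2 with SB431542, and expect CD34 to fade while CD31 and VE-cadherin remain. Check acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

Nobody knows why E8 helps. It lacks albumin, but the media differ in other ways too. The advantage has been shown in only one embryonic line in one laboratory, so let the sister culture tell you how much you gain before you retire the beads. High purity also does not prove that the cells will form perfusable vessels in your organoids.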